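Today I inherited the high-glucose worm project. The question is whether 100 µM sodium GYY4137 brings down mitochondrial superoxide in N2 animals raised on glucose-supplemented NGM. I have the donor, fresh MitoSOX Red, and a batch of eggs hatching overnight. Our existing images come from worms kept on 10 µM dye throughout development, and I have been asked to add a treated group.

Simply adding a group would leave donor and probe together on the agar for days. That worries me, because GYY4137 at this dose can quench MitoSOX. I could get nearly black worms and credit the donor with a rescue when they had merely received too little working dye. So treatment and staining need their own plates.

The evidence is only qualitative, and I don't know the chemistry, so my first job needs no animals. I'll set up seeded glucose plates with vehicle (V), donor (G), dye plus vehicle (DV), and dye plus donor (DG), using our normal order of addition and timing, and inspect their color and fluorescence. The dye is dim until oxidized, so I'll also read those mixtures in buffer containing xanthine and xanthine oxidase. If (DG − G) / (DV − V) is below one beyond replicate noise, I have interference.

For the worms, I'll grow synchronized L1s to young adulthood at 20°C with donor or vehicle and no dye. After three M9 washes, both groups will go into the dark on matching donor-free plates, with MitoSOX at 10 µM over the full plate volume. This arrangement is logical but unvalidated, so I need a pilot. Any benefit may wear off after withdrawal, which means choosing the earliest time at which vehicle worms stand clearly above autofluorescence.

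Next they get an hour on seeded plates without either reagent to clear the gut. I'll lock the acquisition settings and measure terminal bulbs from the raw files.

What else could fool me? Donor might survive the washes, so I'll briefly expose some controls just beforehand and check that they stain normally. That still leaves internalized donor unaccounted for. Depolarization would also reduce staining, so I'll measure membrane potential in parallel. I'll treat background-level images as suspected probe failure, and believe a decrease only if a genetically encoded mitochondrial sensor supports it.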